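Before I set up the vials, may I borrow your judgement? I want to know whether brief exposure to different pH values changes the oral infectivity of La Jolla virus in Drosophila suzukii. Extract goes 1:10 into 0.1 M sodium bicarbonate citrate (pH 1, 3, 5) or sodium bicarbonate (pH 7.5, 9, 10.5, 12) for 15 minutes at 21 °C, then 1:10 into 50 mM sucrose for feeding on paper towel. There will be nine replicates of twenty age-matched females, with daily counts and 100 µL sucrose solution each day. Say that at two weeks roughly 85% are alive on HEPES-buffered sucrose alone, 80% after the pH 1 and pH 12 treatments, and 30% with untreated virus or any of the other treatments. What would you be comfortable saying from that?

Your flies will receive roughly 9 mM treatment buffer, so I first wondered whether carryover could kill them. It would need to cause about 55 percentage points of extra mortality, yet the harshest treatments leave survival close to the control, and the intermediate ones simply match untreated virus. Buffer toxicity is therefore a poor explanation.

Could the extreme mixtures instead protect flies by discouraging feeding? They would have to prevent nearly all effective exposure at both ends of the range. With diluted buffer, no alternative food and fresh sucrose added daily, some initial reluctance is plausible, but almost complete protection is unlikely.

Dilution also does not necessarily neutralise the samples. In unbuffered sucrose, the extremes would start at roughly pH 2 and 11, so some damage could continue on the towel. Those conditions are much milder than the treatments and will drift towards values the virus evidently tolerates, so most of the loss probably occurs during the intended incubation. Measuring the feeding mixtures' pH would tell you how strictly to word the fifteen-minute claim.

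I would be comfortable saying that oral infectivity, judged by fly mortality, is retained after brief exposure to the tested values from pH 3 to 10.5 at 21 °C, and is largely lost after the pH 1 and pH 12 treatments. Survival of 80% against 85% does not establish complete inactivation, and equal mortality at one dose does not establish identical titres, but your design supports that overall reading.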